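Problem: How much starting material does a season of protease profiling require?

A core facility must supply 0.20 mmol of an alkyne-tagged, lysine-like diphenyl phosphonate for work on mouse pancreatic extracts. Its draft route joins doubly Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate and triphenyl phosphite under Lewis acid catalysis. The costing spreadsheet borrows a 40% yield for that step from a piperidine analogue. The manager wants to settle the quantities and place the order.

An overall yield arises by multiplying the yields of successive steps, so one poor step governs the whole order. The borrowed figure does not transfer. This doubly protected aldehyde condenses at 5% or less, possibly through Boc loss to the Lewis acid, leaving you at least eightfold short.

Cost the route through 5-azidopentanal instead, which condenses at about 60–70%. Make it from 5-bromopentan-1-ol by azide displacement and Dess-Martin oxidation. Condense using copper(II) triflate in dichloromethane without added reductants, then reduce with polymer-supported triphenylphosphine in THF for about 72 hours, including water for hydrolysis. Wash out inorganic azide before any contact with dichloromethane, acid or copper. Organic azides this small can explode, so keep batches small and shielded, and never distil them.

The starting amount equals the moles required divided by the product of the fractional yields. With placeholders of 0.8 for displacement, 0.8 for oxidation, 0.6 for condensation and 0.5 for reduction, you need 0.20/0.192, or just over 1 mmol. The condensation estimate rests on few examples, so pilot every step, including reduction, and substitute your own values before ordering.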